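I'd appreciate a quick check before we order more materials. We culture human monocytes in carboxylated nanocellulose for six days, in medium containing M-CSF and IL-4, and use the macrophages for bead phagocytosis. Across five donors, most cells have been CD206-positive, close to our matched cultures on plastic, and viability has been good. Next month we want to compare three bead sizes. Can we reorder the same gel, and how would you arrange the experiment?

Yes, reorder it. The type of charged group becomes a concern when you rely on the cellulose to induce CD206 without cytokines. In that setting, carboxylate can halve the positive fraction, and you would want phosphorylated gel at about 0.5% with very little dilution. Your medium supplies M-CSF and IL-4, which drive the phenotype, and your matched cultures show that they are working. Switching would only add a variable.

Keep your gel concentration, cytokine doses and feeding schedule as they are. On day six, do your normal CD206 and viability checks, and recover the cells so that movement through the gel does not favor smaller beads. Split each donor's cells among all three sizes, using the same bead-to-cell ratio and incubation time.

Include wells without beads, plus a cold or cytochalasin D control to estimate surface binding. Report the percentage of cells that take up beads, and correct for brightness per bead before comparing amounts. Analyze the sizes as paired measurements, with the donor as your biological replicate.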